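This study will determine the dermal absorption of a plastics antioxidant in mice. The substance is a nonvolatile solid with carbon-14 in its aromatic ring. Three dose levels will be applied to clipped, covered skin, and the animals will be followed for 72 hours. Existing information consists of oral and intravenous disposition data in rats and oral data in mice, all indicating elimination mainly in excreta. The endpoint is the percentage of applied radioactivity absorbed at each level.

Expired air will be sampled in every group, including the lowest dose. Negligible exhalation in rats does not exclude metabolism to CO₂ in mice, and oral mouse data give no upper limit for skin dosing. Counting only excreta and bodies could miss on the order of a quarter of absorbed activity. That estimate is weakly supported and will not serve as an adjustment.

Air from sealed, single-animal, flow-through glass chambers will cross two isopropanol traps and two 1 N sodium hydroxide traps, in that order, on ice. Traps will be renewed and individually counted at 4, 8, 12 and 24 hours, then daily, or sooner upon breakthrough.

Absorption is defined as the combined activity in CO₂, exhaled volatiles, urine, feces, cage rinse, gut contents, tissues and residual carcass. Washed site skin will be tabulated separately as potentially absorbable.

The recovery target is 90–110%, with any deficit also judged against absorption. Trap counts will be checked against an animal-free dosed chamber, barium carbonate precipitation and the radiochemical impurity level.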